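Why do trusted rules fail on new material? Earthworm testers moisten soil to about half its holding capacity, which suits their artificial mix. Natural soils grip water in finer pores, so the same setting can leave the worms far too dry.

My other reading concerned software trained to trace vessels in chick membranes and eyes. Given fluorescent skin images, it can draw one thick vessel as a mesh and inflate the branch count, possibly because the width and texture are unfamiliar. Both tools assume that new material is built like the old.

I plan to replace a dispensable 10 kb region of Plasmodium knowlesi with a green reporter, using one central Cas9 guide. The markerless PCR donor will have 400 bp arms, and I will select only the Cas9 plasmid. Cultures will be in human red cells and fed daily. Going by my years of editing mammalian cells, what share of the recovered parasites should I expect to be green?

My forecast would come from one kind of cell and be applied to another. Such forecasts inherit the rates of their source, so they run low wherever the source had less. Mammalian cells are my artificial soil and my training images, and their lesson is that editing collapses when the arms sit 5 kb from the cut. I would predict almost nothing and needlessly build a second guide.

The soil and the software cannot give me the true figure, which has to be known for this parasite. In P. knowlesi the decline with distance is gradual, probably because it lacks canonical end joining and cut parasites must generally use the donor or die. My design should give roughly one edited parasite in seven, with wide scatter, while 800 bp arms should give about half. These estimates rest on thin evidence. I will extend both arms to 800 bp, keep the single guide, count green parasites after recovery, and screen 8 to 12 clones.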